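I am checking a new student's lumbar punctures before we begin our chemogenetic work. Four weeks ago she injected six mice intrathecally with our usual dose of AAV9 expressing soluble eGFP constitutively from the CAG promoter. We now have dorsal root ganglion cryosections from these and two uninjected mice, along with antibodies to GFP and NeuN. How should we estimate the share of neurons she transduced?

Go ahead with the antibodies. Protein staining becomes unreliable when each neuron makes very little, as can happen with a tagged membrane channel such as GluCl after intrathecal delivery, and then counting by mRNA hybridisation is preferable. Your vector makes soluble eGFP, which accumulates throughout the cell and stains readily.

Costain for GFP and NeuN, hold the imaging settings constant, and set the cutoff from identically stained uninjected ganglia. Score about 300 neurons per mouse across well-spaced sections. Divide double-positive cells by all NeuN-positive cells, and report each animal separately.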